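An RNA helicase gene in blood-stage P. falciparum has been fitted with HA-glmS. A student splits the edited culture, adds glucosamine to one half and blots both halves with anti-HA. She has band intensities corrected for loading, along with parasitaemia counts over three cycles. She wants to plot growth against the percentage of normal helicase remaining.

Both lanes come from edited parasites, so neither shows the normal amount. Call the parental level P. Insertion multiplies it by an unknown B, and glucosamine leaves a fraction r. The lanes contain BP and rBP, and dividing them cancels B. Yet the plot needs W = rBP/P = B × r. If B were four, a 75% knockdown would leave wild-type levels.

To recover B, measure untreated edited over untreated parental helicase by targeted mass spectrometry of native peptides, matching stages. Then plot growth against 100 × W, including the parent's growth with and without glucosamine.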